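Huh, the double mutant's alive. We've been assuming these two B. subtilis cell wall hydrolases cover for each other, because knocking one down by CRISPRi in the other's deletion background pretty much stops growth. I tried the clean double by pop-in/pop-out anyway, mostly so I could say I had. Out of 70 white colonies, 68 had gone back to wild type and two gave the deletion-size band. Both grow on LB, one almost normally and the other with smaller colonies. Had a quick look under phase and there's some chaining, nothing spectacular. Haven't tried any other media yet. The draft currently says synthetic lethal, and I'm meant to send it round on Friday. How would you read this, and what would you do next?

I'd read this as a severe synthetic defect with possible escapees, and wouldn't yet call the double viable. Two out of 70 suggests selection against the deletion, although unequal recombination between the arms can also do that. The different colony sizes make suppressors my first guess, with a retained gene copy next, especially in the healthier clone. Pop-in/pop-out can leave a copy elsewhere in the genome, and a lethal combination would select for such clones even if they're rare.

Freeze both now. Before Friday, run PCR with primer pairs wholly inside the deleted regions of both genes, with wild-type, single-mutant and water controls, because a deletion-size band doesn't prove the gene is gone. A clone that stays positive after restreaking doesn't count as a double. Spot dilutions of both clones and the induced CRISPRi strain on the same media, including LB with and without 20 mM magnesium, which rescues many wall defects. Also check whether the guide could be silencing downstream genes.

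If both genes are absent, sequence both clones and their parent. The decisive experiment is to transform a marked deletion into the other single mutant carrying an inducible copy of either gene, then withdraw inducer. Arrest supports lethality, whereas continued growth suggests leaky expression or a CRISPRi artefact. Rescue of the knockdown by a guide-resistant copy would exclude the latter.

Send the draft, but replace "synthetic lethal" with "knockdown of A severely impairs growth in the absence of B", and mention the two candidates as under investigation. If they carry suppressors, those could tell you what the hydrolases are needed for.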